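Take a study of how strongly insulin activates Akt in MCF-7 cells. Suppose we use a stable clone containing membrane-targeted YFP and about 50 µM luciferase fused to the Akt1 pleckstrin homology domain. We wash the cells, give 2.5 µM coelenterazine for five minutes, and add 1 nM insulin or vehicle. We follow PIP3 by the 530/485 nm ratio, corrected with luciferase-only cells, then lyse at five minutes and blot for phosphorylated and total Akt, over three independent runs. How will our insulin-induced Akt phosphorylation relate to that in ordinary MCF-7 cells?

I first need to ask whether the sensor only watches PIP3 or also takes a meaningful share of it. Its pleckstrin homology domain binds the same PIP3 and PI(3,4)P2 that recruit endogenous Akt, and PDK1 also relies on these lipids to meet Akt at the membrane. Competition would be negligible if the sensor were scarce relative to the lipid. But I roughly estimate endogenous Akt at a micromolar or less, and stimulated PIP3 at no more than a few micromolar averaged over the cell volume. At 50 µM, the sensor greatly exceeds both and is well above its likely dissociation constant, which is around a micromolar or below. Most newly made PIP3 should therefore be captured by a protein that cannot signal.

Could continued synthesis make up the difference? Bound lipid is shielded from phosphatases, so free PIP3 might eventually approach its normal level. However, a buffer this large should slow that rise by roughly tens of times, and 1 nM insulin is a modest stimulus with only five minutes to act. I doubt that it can catch up. The luciferase-only correction merely removes optical bleed-through, and normalising to total Akt cannot restore lost recruitment. The BRET response could even look convincing, because it reports the very binding that deprives Akt of lipid.

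I therefore expect insulin-induced Akt phosphorylation to be substantially weaker than in ordinary MCF-7 cells, and probably delayed, although the exact shortfall needs measuring. The clone would underestimate how strongly insulin activates Akt. I would take that measurement from parental cells, running them beside the clone with identical washing, coelenterazine and insulin treatment, and blotting phospho-Thr308, phospho-Ser473 and total Akt over a short time course. For paired BRET and blotting, I would choose a clone with far less sensor, ideally submicromolar, and confirm that its phosphorylation matches the parental response.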